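Things labelled inactive often keep enough activity to matter. I've just read about blocking a protein's pairing surface with a tethered copy of its own contact motif. A control copy, mutated so that it shouldn't bind, can block just as well, probably because tethering keeps its local concentration enormous.

Then there is "sterile" soil. Hardy bacteria can survive heavy irradiation, multiply after watering and inflate the counts of an added strain. In each case, trust in the treatment replaces a measurement of what it leaves.

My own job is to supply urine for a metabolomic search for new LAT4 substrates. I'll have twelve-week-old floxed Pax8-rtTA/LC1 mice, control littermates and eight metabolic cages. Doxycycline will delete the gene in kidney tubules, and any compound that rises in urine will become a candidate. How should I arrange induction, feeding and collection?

Deletion is my mutation or irradiation, and previously made LAT4 is my survivor. While it keeps reabsorbing, real substrates will be missing from my list. Unlike soil bacteria, though, it can't multiply, so waiting helps me.

LAT4 stays weeks longer than its mRNA, particularly in cortex, where I should expect about 70% left at two weeks and 10% at five with a booster. I'll give everyone 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30, then collect on days 35–36. Since normal feed may reveal few substrates, I'll begin isocaloric 18% and 40% casein diets by day 28. Before submitting samples, I'll check for about 90% loss in cortical membranes, blotted apart from medulla.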